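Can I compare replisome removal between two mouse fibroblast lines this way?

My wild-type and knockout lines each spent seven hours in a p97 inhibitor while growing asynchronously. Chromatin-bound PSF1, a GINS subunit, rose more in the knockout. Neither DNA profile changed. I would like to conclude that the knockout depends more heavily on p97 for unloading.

Seven hours of p97 inhibition could stall every phase, preserving your profiles while unfinished forks hold PSF1. That evidence comes from human lines, so test both of yours.

Pulse with 10 µM EdU for 25 minutes, wash, and only then add drug or vehicle. Sample at the start, midway and at seven hours. Track undivided labelled cells using (mean DNA − G1 peak)/(G2 peak − G1 peak), which should rise from around 0.5 towards 1 in controls. If treatment slows that rise, your genotype difference could reflect stalling as well as unloading.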